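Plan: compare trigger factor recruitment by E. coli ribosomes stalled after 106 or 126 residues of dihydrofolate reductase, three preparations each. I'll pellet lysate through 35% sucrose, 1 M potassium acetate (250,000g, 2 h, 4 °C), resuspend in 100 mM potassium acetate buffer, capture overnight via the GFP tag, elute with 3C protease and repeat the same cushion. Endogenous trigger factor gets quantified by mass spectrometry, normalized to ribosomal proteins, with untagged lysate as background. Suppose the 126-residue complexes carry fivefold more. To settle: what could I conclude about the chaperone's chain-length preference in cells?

Your final number counts the trigger factor that survives purification, so consider where the rest goes. In cells, it exchanges on translating ribosomes over seconds to tens of seconds. Lysis dilutes the free pool, and anything released in the first cushion stays behind as the ribosomes sediment. More can leave during overnight capture and washing, and the second cushion removes whatever has dissociated since. Normalizing to ribosomal proteins corrects for lost ribosomes, and untagged lysate reports nonspecific capture, but neither accounts for lost chaperone.

Those losses would cancel if both complexes retained it equally, but 1 M potassium acetate makes that doubtful. It screens electrostatic contacts while preserving or strengthening hydrophobic ones, and trigger factor uses both. Twenty extra residues can change the chain's folding and exposed surface, so the 106-residue complex could bind well in cytosol through salt-sensitive contacts and then be selectively stripped.

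The bias needn't be extreme. From equal starting occupancy, retaining 80% versus 35% per cushion gives about fivefold after two cushions. That is plausible over four hours in high salt, and a somewhat larger difference could reverse a real preference for the shorter chain. The overnight step at 100 mM cannot restore chaperone already discarded in the first supernatant.

You could conclude that the 126-residue complexes retain fivefold more trigger factor through this high-salt purification, but the cellular preference could be smaller, absent or reversed. Repeat the comparison with both cushions at about 100–150 mM potassium acetate, and split some of that material between low- and high-salt spins, measuring pellets and supernatants. If the gap closes or flips at low salt, the purification was setting the ranking. A claim about cells would also need support from something like rapid crosslinking before lysis.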